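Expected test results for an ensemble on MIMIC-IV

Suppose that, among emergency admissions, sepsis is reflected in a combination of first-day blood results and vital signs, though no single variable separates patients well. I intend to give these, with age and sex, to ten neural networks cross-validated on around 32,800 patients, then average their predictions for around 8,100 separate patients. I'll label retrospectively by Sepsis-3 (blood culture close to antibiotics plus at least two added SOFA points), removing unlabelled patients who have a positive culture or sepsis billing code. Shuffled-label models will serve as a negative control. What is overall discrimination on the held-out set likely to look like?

The signal starts as infection and organ dysfunction, reaches you through blood tests and vital signs, and is scored against a label that also depends on clinicians ordering cultures and antibiotics. Some is lost along the way: late-onset sepsis may leave little first-day trace, and noninfectious organ failure can look similar. That limits performance, but your supposed multivariable signal should survive.

Another sepsis definition would select different patients, so could the result hinge on this one? It would have to select physiologically very different people to erase discrimination. You train and test on one definition, and the alternatives also select acutely ill patients, so I would expect shifts of a few hundredths in AUROC.

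Two features make the task somewhat easier. Creatinine, platelets, bilirubin and blood pressure can feed both your predictors and SOFA, and your exclusions remove ambiguous patients before scoring. Shuffling labels will expose neither effect. Both limit extrapolation to prospective screening without invalidating the held-out comparison.

Expect good but imperfect discrimination, with an AUROC of roughly 0.85 to 0.90 as a judgement-based estimate. It should be close to cross-validation performance, slightly better than a typical single network, and well above the shuffled controls at about 0.5.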